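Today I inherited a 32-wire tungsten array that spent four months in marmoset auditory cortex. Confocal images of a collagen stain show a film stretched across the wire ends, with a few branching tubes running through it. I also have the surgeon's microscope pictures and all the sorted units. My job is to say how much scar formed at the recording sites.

Before I call this scar, I should remember that pia also stains for collagen and can come out on the wires. Those tubes look like vessels, so I will trace them, mirror the tracing and align it with the implant site in the pre-insertion picture. Matching branches indicate native pia, which stays out of my score, although scar could coexist. The test is barely validated, so I will check that offset alignments fit worse. Large late spikes on the matched wires would support displacement during removal, while poor recordings would leave failed penetration possible.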